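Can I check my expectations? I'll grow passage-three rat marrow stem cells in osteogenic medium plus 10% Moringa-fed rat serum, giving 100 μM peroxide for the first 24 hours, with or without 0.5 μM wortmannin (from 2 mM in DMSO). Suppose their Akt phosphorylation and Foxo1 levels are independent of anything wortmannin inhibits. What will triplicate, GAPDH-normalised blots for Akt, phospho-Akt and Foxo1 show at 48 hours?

Wortmannin would normally lower phospho-Akt by inhibiting PI3K, which could in turn spare Foxo1 from degradation. Your supposition removes that route, along with any effect through wortmannin's other targets. Both groups receive the same serum, osteogenic medium and peroxide, so whatever those do to Akt and Foxo1 should be shared.

The remaining difference is the solvent, since DMSO can alter signalling and scavenge radicals generated from peroxide. Going from 2 mM to 0.5 μM is a 4,000-fold dilution, however, leaving 0.025% DMSO. That is a quarter of the 0.1% routinely used as a vehicle, and well below the roughly 0.5 to 1% at which effects on these pathways become a practical concern. Nor will it appreciably consume the peroxide itself, and the medium is already rich in hydroxyl radical scavengers. Matching the DMSO in the comparison wells is easy and sensible, but I wouldn't expect this amount to shift a band detectably.

At 48 hours, you should therefore see essentially the same GAPDH-normalised total Akt, phospho-Akt and Foxo1 with and without wortmannin. Treated-to-control ratios should be near 1 for all three, within ordinary blot scatter, and the ratio of phospho-Akt to total Akt should also be unchanged. The serum and peroxide may influence how strong the bands are, but they should do so equally in both groups.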